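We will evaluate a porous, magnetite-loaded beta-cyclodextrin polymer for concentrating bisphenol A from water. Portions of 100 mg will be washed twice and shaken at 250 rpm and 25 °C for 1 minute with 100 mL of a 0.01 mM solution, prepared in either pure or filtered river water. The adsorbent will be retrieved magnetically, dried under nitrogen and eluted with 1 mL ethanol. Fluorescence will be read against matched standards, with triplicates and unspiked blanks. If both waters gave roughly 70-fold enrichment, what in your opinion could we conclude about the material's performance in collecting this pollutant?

Going from 100 mL to 1 mL allows at most 100-fold enrichment, so 70-fold means about 70% overall recovery. Each sample holds 1 µmol of bisphenol A, or about 228 µg, of which roughly 160 µg reaches the eluate. The loading is only about 2 mg/g, modest beside the tens of micromoles of cyclodextrin likely in 100 mg of polymer. Substantial uptake within a minute is plausible for a porous material.

My first question is whether 1 mL of ethanol leaves much behind. It may leave some, particularly in liquid held in the pores, but ethanol dissolves bisphenol A well and weakens its inclusion in cyclodextrin. More importantly, the result itself limits this loss: incomplete capture, handling and incomplete elution together account for only about 30%. Any retained pollutant would mean that capture was better than the eluate suggests, so it cannot overturn a favourable reading. A second elution would show where the remainder lies.

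I also consider whether the fluorescence could mislead. River organic matter could contribute signal, but the unspiked blanks address that, and agreement with pure water argues against a large interference. The eluate, at about 0.7 mM, is concentrated enough to absorb its own excitation light, so it should be diluted into the linear range of the matched standards. That is a routine measurement step, and the effect would tend to lower the reading.

I would conclude that the material collects bisphenol A rapidly and effectively, capturing at least about 70% in one minute and delivering it roughly 70 times more concentrated, with no evident penalty from this filtered river water. That applies to the tested 1 g/L dose and 2.3 mg/L spike. Performance at the much lower concentrations typical of rivers would need its own measurement.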